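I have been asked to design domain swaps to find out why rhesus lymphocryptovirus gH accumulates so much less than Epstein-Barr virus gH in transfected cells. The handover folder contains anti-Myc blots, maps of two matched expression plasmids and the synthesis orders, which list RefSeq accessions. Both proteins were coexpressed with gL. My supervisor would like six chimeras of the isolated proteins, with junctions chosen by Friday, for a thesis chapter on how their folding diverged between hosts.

Before choosing junctions, I need to know that this difference belongs to the real proteins. The plasmids inherit whatever the database says, and checking them against the orders cannot test the database.

That matters here because the original RefSeq rhesus gH has a probable assembly error near residue 614. Three surplus bases lengthen it by one residue and change several more, with a cysteine lost and a proline gained. It looks like an intact, well-conserved protein, yet expresses badly. My swaps could map that error beautifully, and I would call it evolution.

First I'll identify the submission behind each accession, so that I don't mistake it for a second witness. Then I'll fetch independent sequences, including the long-read one from the same rhesus strain. If I can't obtain one for either gene, I'll have it sequenced from source DNA.

Next I'll align the alternatives with several other gH proteins and go through them position by position. An identity score would hardly move for a handful of residues. Wherever I see mismatches against a gap, a missing conserved cysteine or an unexpected proline, I'll open the native DNA and look for a brief excursion out of frame. I'll adopt whichever version has both independent reads and conservation behind it.

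So Friday's design should be one rhesus construct with only that segment corrected. I'll run it beside both existing plasmids, keeping the backbone, Myc tag and appropriate gL. I need equal total protein, a dilution series and unsaturated signals normalised to total protein.

If expression recovers, the segment explains that much of our deficit. I can't predict how much, since the evidence is from one gene without a fold change. A broken disulfide is plausible, but untested. If a gap remains, I'll check transfection, gL levels and solubility. Only a difference that survives all this deserves six chimeras.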